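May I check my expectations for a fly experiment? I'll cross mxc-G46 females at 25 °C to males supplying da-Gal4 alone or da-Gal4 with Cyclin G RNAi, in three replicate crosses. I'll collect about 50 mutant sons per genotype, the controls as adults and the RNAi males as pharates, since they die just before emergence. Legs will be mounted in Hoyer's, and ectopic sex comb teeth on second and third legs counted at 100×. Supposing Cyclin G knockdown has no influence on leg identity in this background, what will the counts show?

The comparison depends on whether a pharate leg displays the same teeth as an adult leg. Sex comb identity is set in larval and early pupal life, and the teeth are formed and darkened well before emergence. Males dying just before eclosion therefore have their final complement, and emergence adds or removes none.

Handling could still affect visibility. Dissection can tear legs, and retained pupal cuticle can overlie the tarsi, but that sheath is thin and transparent. Hoyer's clears soft tissue through its chloral hydrate while preserving sclerotized bristles, and the coverslip flattens both sets of legs. Mimicking suppression would require repeatedly missing thick, dark teeth at 100×, which is unlikely in intact legs collected before decay. Both groups also share da-Gal4 and the 25 °C rearing temperature, so neither introduces a difference.

Selection is the other possibility, since adult controls exclude any males that failed to emerge. This would matter if a substantial fraction died and those males were also markedly more transformed. However, mxc-G46 is a viable hypomorph, and a few extra teeth do not obstruct eclosion, so any bias should be small. A look at the control vials for dead pharates would reveal an exception.

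If knockdown has no influence on leg identity, the two groups should show similar frequencies of ectopic combs and similar tooth counts, at the mxc-G46 background level. Typically there will be a few teeth on affected second legs and fewer on third legs. Scoring pharates should not itself produce apparent enhancement or suppression.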